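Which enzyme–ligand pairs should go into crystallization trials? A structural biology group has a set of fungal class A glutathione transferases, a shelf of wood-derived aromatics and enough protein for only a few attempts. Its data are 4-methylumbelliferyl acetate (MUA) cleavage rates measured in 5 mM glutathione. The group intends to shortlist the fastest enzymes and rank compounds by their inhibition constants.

Rebuild the shortlist before ranking anything. These proteins can process MUA slowly with no glutathione, and the thiol raises some rates while pushing others below detection. The apparent failures may be especially good candidates, because suppression suggests that MUA occupies a ligand pocket overlapping the glutathione site. That overlap is only a kinetic inference.

Repeat the screen for an hour at pH 8.0 with 2 µM enzyme and 200 µM MUA, both omitting and including 5 mM glutathione. Retain every isoform that clearly outruns the corresponding enzyme-free blank in either case, provided a mock purification does not.

Obtain Ki in the absence of glutathione. Vary MUA (S) to 500 µM and compound (I) to 10 mM, checking quenching with product standards. Fit both v = Vmax·S/[Km(1 + I/Ki) + S] and v = Vmax·S/[(1 + I/Ki)(Km + S)], and favor pairs with low Ki under the better model.

If glutathione does not compete with MUA, the ester may report on another site. Try displacement of 8-anilino-1-naphthalenesulfonate (3 µM protein, excitation 385 nm, emission 475 nm), after confirming that glutathione displaces the dye.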